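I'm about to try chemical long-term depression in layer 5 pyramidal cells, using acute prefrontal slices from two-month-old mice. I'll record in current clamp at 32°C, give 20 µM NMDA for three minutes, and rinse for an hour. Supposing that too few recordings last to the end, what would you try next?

Before blaming your seals, consider that nothing but clearance ends your stimulus. An agonist trapped in tissue may keep a self-reinforcing response alive well into the rinse. In young adult hippocampal slices, some neurons never repolarize after your protocol, probably because depolarization removes magnesium block while NMDA is still around. I would suspect the same in cortex, where simply patching more cells might select the resistant ones. See whether the failures begin with a depolarization that never reverses.

If so, borrow the hippocampal remedy. Switch straight from NMDA to a primed line of 100 µM APV for five minutes to block the receptors, using saline with 1.3 mM magnesium and 1 mM ascorbate throughout. That preserves depression in CA1, but needs checking in your cells. It should reduce failures to repolarize while leaving responses smaller at an hour than in controls given APV alone.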